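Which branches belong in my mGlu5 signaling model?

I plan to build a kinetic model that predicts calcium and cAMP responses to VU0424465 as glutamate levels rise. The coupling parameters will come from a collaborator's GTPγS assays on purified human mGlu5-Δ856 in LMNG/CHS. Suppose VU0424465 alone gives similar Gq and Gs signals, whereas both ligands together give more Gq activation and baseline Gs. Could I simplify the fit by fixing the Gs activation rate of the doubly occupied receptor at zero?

No, that would write a property of the assay into all your cAMP predictions. The pattern you describe is how this construct behaves in LMNG/CHS, but in lipid bicelles it activates Gs with both ligands present. Tighter error bars on the detergent value won't make it transferable.

Ask your collaborator to remeasure in 12% bicelles made from DMPC:CHAPSO at 2.8:1, which restores this response. One preparation should supply both the detergent and bicelle reactions. You need Gq and Gs under four conditions (vehicle, glutamate, VU0424465 and both), as well as a bicelle blank lacking receptor.

Fit both branches to the bicelle data, because Gq activation rises there too. To decide whether glutamate should tilt the model toward Gq, compare the bicelle Gs:Gq ratio for both ligands with that for VU0424465 alone. Recovery of Gs doesn't settle that question by itself.

What the pair does through full-length mGlu5 or inside cells remains open, so present cellular outputs as predictions to test. Keep the Gs branch, and estimate its rate from the lipid measurements.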